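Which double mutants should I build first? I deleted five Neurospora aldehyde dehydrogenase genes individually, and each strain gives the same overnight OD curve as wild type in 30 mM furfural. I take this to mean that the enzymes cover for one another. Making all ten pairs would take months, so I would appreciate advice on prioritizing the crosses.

Hold the crosses, because those curves do not establish redundancy. A single deletion can be sensitive on agar despite normal OD, although how commonly is unclear. Retest all five beside wild type in both formats at 0, 30 and 60 mM, with three independent replicates. Keep germination, lag and extension as separate scores, measuring colonies for several days. Calculate treated/untreated extension rate after recovery, then divide by wild type's ratio. If a mutant falls consistently below one, beyond wild-type scatter, confirm it by complementation on agar before planning pairs around it.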